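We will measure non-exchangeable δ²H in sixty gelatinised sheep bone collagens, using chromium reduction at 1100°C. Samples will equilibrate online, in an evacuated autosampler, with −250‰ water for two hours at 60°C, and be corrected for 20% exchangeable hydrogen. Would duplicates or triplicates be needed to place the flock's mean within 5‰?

Review: Both options rest on a constant imported from another technique, and imported constants make a new system seem like the old one. Strand displacement rates taken from pure DNA, for instance, overpredict speeds with a synthetic DNA analogue about tenfold or more.

Your 20% reflects mostly offline work, possibly inflated by re-adsorbed vapour. Your protocol can give only about 6%, leaving collagen near 0‰ roughly 44‰ too high, however many replicates you run.

Spend the second aliquot on a second water, about 1000‰ heavier, and expect a separation near 60‰. Correct each sample with its measured fraction, since even a discounted literature value can overshoot. Laboratories disagree on this fraction, so check it in a pilot, and choose replication from the scatter you see there.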